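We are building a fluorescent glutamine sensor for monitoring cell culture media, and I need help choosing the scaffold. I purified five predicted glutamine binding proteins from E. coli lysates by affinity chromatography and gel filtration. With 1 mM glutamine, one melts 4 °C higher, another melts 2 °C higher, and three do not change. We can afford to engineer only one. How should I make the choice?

The usual choice would be the largest shifter, with the flat candidates discarded, but that could throw away your best scaffold. Tight binders can hold host metabolites throughout purification. They may show nothing with millimolar ligand, yet shift by about 10 °C after thorough stripping.

Before ranking anything, dialyse all five against four successive buffer changes with strong agitation. Then repeat the identical glutamine test with 20–40 µM protein. For any that remain flat, unfold in 6 M guanidine hydrochloride, refold through two dialyses, filter, verify a cooperative melt and test again. There is no reliable estimate of how often this rescues a candidate, so let the retest decide.

Take everything shifting by about 2 °C or more to isothermal titration calorimetry with glutamine and related amino acids, because shift size ranks affinity poorly. If the fitted stoichiometry is well below one, strip further and see whether it rises. Finally, choose a selective scaffold whose KD lies near the glutamine concentration in your samples as you will assay them.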